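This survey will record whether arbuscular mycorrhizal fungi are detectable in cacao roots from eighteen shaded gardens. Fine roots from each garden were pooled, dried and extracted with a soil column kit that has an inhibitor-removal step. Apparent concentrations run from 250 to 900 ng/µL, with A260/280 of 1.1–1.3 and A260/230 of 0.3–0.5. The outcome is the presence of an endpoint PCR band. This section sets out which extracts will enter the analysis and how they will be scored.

All extracts will enter a trial PCR, and none will be excluded on absorbance ratios. Ultraviolet-absorbing root compounds do not necessarily inhibit polymerase after dilution, so a purity cutoff would probably discard usable samples.

Each extract will be diluted by its reading divided by 20. Although readings probably overstate the DNA, the short, multicopy target needs little template. We will amplify 2 µL in 25 µL Taq reactions with 1 µM each of AMV4.5NF and AMDGR, using 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

A distinct band near 300 bp, with a blank no-template control, will count as positive. Representative bands will be sequenced. Failures will be repeated with more and less template and spiked with amplifiable DNA to separate inhibition from insufficient target. Only then will re-extraction be considered.

Because the supporting evidence is limited to colonised coffee roots, we will check a few cacao extracts first. Negatives will be reported as not detected, since weak colonisation could be missed.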